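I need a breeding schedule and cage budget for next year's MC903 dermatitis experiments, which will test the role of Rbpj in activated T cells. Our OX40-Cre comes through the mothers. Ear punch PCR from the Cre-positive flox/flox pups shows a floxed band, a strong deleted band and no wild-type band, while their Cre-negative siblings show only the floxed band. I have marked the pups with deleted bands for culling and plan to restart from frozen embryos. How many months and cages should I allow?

Hold the cull, because restarting would probably reproduce those bands. OX40-Cre recombines extensively in healthy epidermis and follicles, which are abundant in ear punches. Test sorted B cells, and keep the line if they lack the deleted allele, as your Cre-negative pups do.

Budget instead for transplantation, since intact mutants would confound Rbpj loss in keratinocytes with loss in T cells. Breed Cre-positive floxed and Cre-positive Rbpj wild-type marrow donors, and house congenic, Cre-negative recipients for both. Allow eight to twelve weeks after irradiation and grafting, then confirm chimerism before applying MC903.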